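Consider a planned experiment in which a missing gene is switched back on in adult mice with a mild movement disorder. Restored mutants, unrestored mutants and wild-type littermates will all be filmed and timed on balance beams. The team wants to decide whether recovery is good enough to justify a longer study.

Among completed crossings, mean time equals p × walking time + (1 − p) × crawling time, where p is the fraction walked. When the two times match, p cancels, so recovered walking is invisible. They often nearly match in at least one mildly impaired line, whose crawling likely reflects poor coordination, possibly alongside fear, motivation or build.

Therefore count walks, crawls and failures on several diameters, retaining times and slips. Since labs' findings differ, check whether your own two times match. If they do and unrestored mutants walk less than wild types, judge recovery by walks divided by all attempts.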